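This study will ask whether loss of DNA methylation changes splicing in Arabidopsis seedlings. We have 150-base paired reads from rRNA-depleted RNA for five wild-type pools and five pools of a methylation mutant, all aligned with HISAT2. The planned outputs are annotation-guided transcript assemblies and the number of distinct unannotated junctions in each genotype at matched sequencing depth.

Junctions will be screened before assembly. The mutant is likely to transcribe more transposons, and HISAT2 can invent introns by splitting reads between similar neighboring copies. Such junctions can pass motif, overhang and recurrence filters, mimicking a genotype effect.

1. We will run EASTR on every sample and the guide annotation. It aligns 100-base windows centered on the two splice sites. Where they match, it counts genomic hits for 30 bases of each matching segment and for the joined exonic ends, 15 bases per side.
2. We will remove flagged alignments and annotated introns. Overlap with a repeat alone will not justify removal.
3. We will report each genotype's flagged fraction, then recount distinct junctions. Only the remaining excess will be considered for biological explanation.
4. We will compare assemblies before and after filtering, expecting to lose a few percent of unannotated introns and almost no reference transcripts. Losses in tandem gene families will be inspected.

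Because the screen has little experimental validation, we will check that removals are mostly unannotated and treat survivors as candidates.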